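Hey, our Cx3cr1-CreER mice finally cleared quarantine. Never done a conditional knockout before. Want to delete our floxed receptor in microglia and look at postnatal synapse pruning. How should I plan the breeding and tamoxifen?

Aim for Cx3cr1-CreER/+; flox/flox crossed to flox/flox, which gives half knockouts and half Cre-negative littermates. Cross CreER to flox/flox, then cross the double heterozygotes back to flox/flox to get those breeders. Allow about six months to experimental pups. Keep CreER heterozygous, because the common knock-ins disrupt Cx3cr1, which itself affects pruning. For that reason, also include CreER/+ controls without the floxed allele.

For retinogeniculate pruning at about P5 to P10, I'd start with 50 µg tamoxifen into the milk spot daily on P1 to P3, as 50 µl of 1 mg/ml in corn oil. That also suits hippocampal pruning around P15. Dissolve it at 37°C, protected from light, and dose the whole litter, since tamoxifen affects development. Dosing the nursing dam spares the pups injections but is more variable. Check that your animal protocol covers the route.

Pilot a litter or two, and measure deletion in sorted microglia at your analysis age. An Ai14 reporter helps, but it recombines more easily than most floxed genes. Include separate oil-only litters, because these lines can leak, the Littman one more than the Jung one.

Border macrophages will be targeted too, and at early ages recombined monocytes won't all have turned over. Before breeding, check whether your receptor lies near Cx3cr1 on chromosome 9, as linkage would make the right breeders rare.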